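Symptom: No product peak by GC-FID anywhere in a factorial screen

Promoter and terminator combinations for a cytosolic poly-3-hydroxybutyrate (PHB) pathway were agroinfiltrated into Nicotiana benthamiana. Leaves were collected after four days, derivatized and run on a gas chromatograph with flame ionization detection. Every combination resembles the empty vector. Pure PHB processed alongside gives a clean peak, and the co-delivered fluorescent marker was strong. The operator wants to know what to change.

**Likely cause:** The leaves were collected before enough polymer had formed. Cytosolic PHB lags well behind protein expression, so a strong marker and a blank chromatogram are compatible on day 4. The same delay applies whichever detector is used.

**Remedy:** Change the schedule before rebuilding any vectors.

1. Infiltrate new plants with equal mixtures of pathway and P19 strains at matched OD600, and mark the zones. Include empty vector and about ten biological replicates per combination.
2. On day 5, treat the same zones again with freshly grown, identical mixtures, including the controls.
3. Collect on day 13. Log any injury, but do not sample early merely because PHB might be toxic.
4. Estimate promoter and terminator effects only once a reference combination is above both empty vector and your own instrument's quantification limit.

**Limits:** The best harvest day is unknown, as is the benefit of the repeat dose over waiting alone. Retain both until you have tested them. If the reference remains blank, check recovery by spiking control tissue with pure PHB.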